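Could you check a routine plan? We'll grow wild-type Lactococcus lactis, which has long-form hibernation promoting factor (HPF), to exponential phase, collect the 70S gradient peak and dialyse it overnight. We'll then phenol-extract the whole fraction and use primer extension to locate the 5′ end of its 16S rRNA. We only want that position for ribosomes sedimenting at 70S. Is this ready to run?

Your fraction waits after separation, which gives its components time to rearrange into forms you didn't collect. With this organism, dialysed 70S material can show plenty of 100S dimers, probably because a ribosome holding an HPF dimer picks up a vacant one. That would matter if you were counting single particles or needed a dimer-free imaging control.

To affect your answer, though, pairing would have to change which RNA you recover or where it ends. You extract the entire fraction, and phenol strips away the proteins. Paired or single, the same ribosomes yield the same RNA. Go ahead with the dialysis, extraction and primer extension as written.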